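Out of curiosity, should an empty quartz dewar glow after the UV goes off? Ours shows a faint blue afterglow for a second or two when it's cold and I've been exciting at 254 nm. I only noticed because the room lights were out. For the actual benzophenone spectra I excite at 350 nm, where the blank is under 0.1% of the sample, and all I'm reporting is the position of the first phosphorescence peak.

Yes, that's normal. Fused quartz has defects and trace impurities that 254 nm light can excite, and a faint blue afterglow is common when it's cold. Traces of grease or fingerprints can glow similarly.

It won't affect your result. At 350 nm your blank is under 0.1% of the sample, far too little to shift benzophenone's first phosphorescence peak noticeably. Keep that blank with your data and report the peak as measured.

If you ever need to measure weak emitters at 254 nm, clean the outside with ethanol while it's at room temperature and subtract a cold blank taken with the same delay and gate. Synthetic fused silica usually glows much less, but there's no reason to replace your dewar for this work.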